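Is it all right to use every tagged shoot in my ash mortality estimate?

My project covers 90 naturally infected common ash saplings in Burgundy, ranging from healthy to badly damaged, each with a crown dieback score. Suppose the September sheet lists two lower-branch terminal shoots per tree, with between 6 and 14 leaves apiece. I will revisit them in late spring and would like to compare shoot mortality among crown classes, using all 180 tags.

Put all the shoots into one analysis, grouped by crown class as you intended.

Pooling becomes a concern when an ash sapling survey includes very vigorous shoots, those with over 20 leaves, which typically sprout from the collar of a badly damaged tree. Going by a limited, unmatched comparison, those have less necrotic foliage and survive to the next season much better than other shoots, so they can make sick trees score well. Your leafiest shoot has 14 leaves, and every tag is at the end of a lower branch. That kind of growth is absent from your sample.

In late spring, classify each shoot as alive or dead, with the usual missing category for girdling below the annual shoot. For each crown class, mortality is the number dead divided by the number dead or alive. Compare the classes by logistic regression with sapling as a random effect, as for any design with two shoots per tree. Go ahead with all 180 tags.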